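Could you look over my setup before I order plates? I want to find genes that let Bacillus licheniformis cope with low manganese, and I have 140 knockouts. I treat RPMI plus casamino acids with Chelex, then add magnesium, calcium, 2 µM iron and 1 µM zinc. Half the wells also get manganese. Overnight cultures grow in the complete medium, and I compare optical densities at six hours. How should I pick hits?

Restoring everything except manganese is customary, but it can hide hits, because just 1 µM iron can rescue a manganese-sensitive mutant. The evidence is limited, so check this in your organism.

Omit manganese, iron and zinc from both overnight cultures and assays. Add each back separately at 1 µM, and include all three as a control. Pick mutants whose growth relative to wild type is low but recovers with manganese, even if iron also helps. Then establish specificity independently: removing manganese importers should worsen the defect, judged against the importer-deficient parent.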